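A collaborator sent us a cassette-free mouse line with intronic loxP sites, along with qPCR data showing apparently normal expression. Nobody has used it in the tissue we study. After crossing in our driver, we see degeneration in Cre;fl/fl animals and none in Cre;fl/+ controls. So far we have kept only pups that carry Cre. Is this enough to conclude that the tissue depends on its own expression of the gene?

Such a difference can arise because Cre deletes the gene locally, or because two floxed copies already fail throughout the animal. Neither a tidy design nor normal qPCR excludes near-total failure. Keep the Cre-negative fl/fl pups from your next litters. Compare their protein with wild type in your tissue before degeneration starts, then score their histology at the mutants' age. If both are normal, you can argue for a requirement in the Cre lineage. Otherwise, only damage beyond theirs counts as local, and identical damage leaves the site of action unproven.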